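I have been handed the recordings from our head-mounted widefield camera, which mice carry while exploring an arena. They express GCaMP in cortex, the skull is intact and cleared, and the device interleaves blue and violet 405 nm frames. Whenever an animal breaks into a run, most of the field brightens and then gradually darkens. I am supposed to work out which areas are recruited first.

Shrinking the camera hasn't taken blood out of the light path. Through cleared skull, running can produce this quick brightening and slow dimming without any calcium indicator. I can't count on the violet frames, since that light penetrates and is absorbed differently. Before ranking areas, I need expression-matched GFP mice wearing this device, running at similar speeds, and analyzed identically. I'll trust only responses clearly above theirs. Glass in place of bone should remove most of the fast artifact, though the slow one would stay. Evidence is sparse, so I'll check both phases.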